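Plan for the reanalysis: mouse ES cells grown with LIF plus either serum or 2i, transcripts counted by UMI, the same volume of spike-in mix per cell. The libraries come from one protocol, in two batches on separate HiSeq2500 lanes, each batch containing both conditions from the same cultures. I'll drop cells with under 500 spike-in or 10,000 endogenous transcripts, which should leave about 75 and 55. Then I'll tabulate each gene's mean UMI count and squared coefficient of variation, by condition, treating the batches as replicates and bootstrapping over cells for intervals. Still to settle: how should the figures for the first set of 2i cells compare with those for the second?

Both sets of 2i cells come from the same culture, so LIF, the inhibitors and the medium give me no reason to expect different biology. What else touches their RNA separately? Dissociation and waiting can stress cells, carried-over buffer dilutes the reaction, and lysis determines how much RNA is released. Tube walls adsorb these tiny inputs, primer and enzyme aliquots vary in activity, and cleanups lose material. Each lane then samples its library to a different depth. UMIs remove amplification duplicates, but cannot restore molecules that were never captured or sequenced.

Would those losses differ enough to matter? They multiply across steps, so a batch difference of roughly 1.5-fold to twofold is quite plausible under one protocol. With around 30 cells per condition per batch, a well-expressed gene with a CV of 0.5 has a standard error of only about 9% on its mean. Halving recovery would halve that mean. It would also double the sampling contribution to squared CV, which is approximately one over the mean count. My filters only remove the worst cells, and bootstrapping within a batch cannot see an offset that all its cells share.

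The spike-ins should expose this, although equal volume means equal input only if the dilution has not degraded or stuck to its tube. They also miss incomplete lysis, so I would check that endogenous totals shift with them.

I therefore expect the two 2i sets to rank genes similarly but differ systematically in raw figures. The less efficient batch should have lower means across genes and higher squared CVs, especially for weak genes, and pooling would add spurious variance. I would estimate efficiency per batch from the spike-ins, rescale the means, and subtract batch-specific technical variance or downsample to matched efficiency, since rescaling alone leaves CV unchanged. Only then would I treat the batches as replicates, comparing serum with 2i within each.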